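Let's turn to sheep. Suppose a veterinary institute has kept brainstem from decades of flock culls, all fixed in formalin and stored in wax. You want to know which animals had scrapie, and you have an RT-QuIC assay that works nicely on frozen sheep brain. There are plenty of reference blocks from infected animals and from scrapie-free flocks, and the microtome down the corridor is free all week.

Now, archived tissue may have a thousandfold less seeding activity, so you'll want to pile it in. Frozen brain would punish you with inhibition. Dewaxed brain generally amplifies at 10⁻² or 10⁻³, and the danger is that your healthy sheep may light up too. That happens in some laboratories and not others, and we don't know whether cutting practice explains the difference.

So deal with that microtome first. Spend two new blades per block, one to remove the face and one to take the sample. If a healthy control reacts, or an unknown looks doubtful, cut it again with two more. Why not simply rerun it? Because a random reaction may go away, but transferred prions are still in the tube.

Only then choose your dilution. Take known positives, including weak ones, and dozens of matched negatives through tenfold steps from 10⁻² to 10⁻⁸. Find where they separate best, put the threshold five standard deviations above the negatives' mean, and make every call there.

Try 10⁻⁴ first, which is one part of 10% homogenate in a thousand. That figure comes from human cortex in a single laboratory, so let your sheep titration decide, and check it on independent reference animals.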